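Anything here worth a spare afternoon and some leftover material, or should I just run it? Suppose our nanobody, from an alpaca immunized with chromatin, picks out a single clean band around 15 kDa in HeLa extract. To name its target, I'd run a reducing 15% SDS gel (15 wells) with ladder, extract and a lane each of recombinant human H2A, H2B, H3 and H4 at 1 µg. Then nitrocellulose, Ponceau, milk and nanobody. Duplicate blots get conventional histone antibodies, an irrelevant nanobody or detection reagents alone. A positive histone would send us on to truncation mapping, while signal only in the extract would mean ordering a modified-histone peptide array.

Your alpaca saw histones assembled in chromatin, while each recombinant lane offers one histone alone. The extract lane differs from those in two ways: its histones carry modifications, and they have their partners nearby. Your plan would attribute an extract-only signal to the first difference without testing the second.

It is tempting to assume SDS removes any role for partners, but the core histones run close together, and proteins can partly refold during transfer and washing. Where H2A and H2B overlap on the membrane, they may rebuild enough of a dimer surface for a nanobody to bind. A single clean band near 15 kDa could therefore contain two proteins that are both needed. That is only a possibility, but nanobodies often recognize folded surfaces, and this immunogen would favor them. You would see four blank recombinant lanes and order a peptide array that couldn't contain the epitope.

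The more routine failures are covered. Ponceau and the conventional antibodies will show whether these small proteins transferred and stayed on the membrane, and a microgram is ample for a nanobody that detects its target in extract. The irrelevant nanobody and detection-only blots address stickiness to basic proteins and reagent background. A histone variant or an unrelated protein of similar size remains possible, but neither needs chasing before you have this result.

You are using only six of fifteen wells, so the useful addition fits on the same gel. Use the leftovers for three more lanes, containing H2A plus H2B, H3 plus H4, and all four together, at 1 µg of each histone, and run everything else as planned.

If a single histone lights up, go on to truncation mapping. If only a mixture does, skip the array and pursue that complex, confirming binding with folded dimers or tetramers. If the extract is still the only positive, order the array, as a modification then becomes the best lead, though still an unproven one.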